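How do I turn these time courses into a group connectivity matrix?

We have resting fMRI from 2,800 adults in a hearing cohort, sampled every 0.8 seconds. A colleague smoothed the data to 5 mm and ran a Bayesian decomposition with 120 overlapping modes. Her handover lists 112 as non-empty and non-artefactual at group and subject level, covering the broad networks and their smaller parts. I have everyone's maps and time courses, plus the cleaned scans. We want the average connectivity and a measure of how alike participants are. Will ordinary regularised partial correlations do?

Best answer: Yes, they will.

This calculation can mislead when a decomposition has only a few dozen modes. Each broad network then gets one time course for several distinct signals, which probably creates spurious edges that vary between people. The remedy in a large cohort is stochastic PROFUMO at 100–150 modes, with a check that the extra modes survive. Your handover already lists 112 usable modes at both levels, and the networks' parts have their own time courses. You can go ahead with the existing fit.

1. Correlate each subject map with its group map as routine quality control. Values below 0.1 suggest noise, and values above 0.99 suggest reversion to the prior.
2. Standardise the 112 time courses and compute each person's correlation matrix, C. Include the broad modes and the smaller ones together.
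3. Apply Tikhonov regularisation, starting with P = inverse(C + 0.01I), where I is the identity matrix.
4. Calculate each partial correlation as r_ij = −P_ij / sqrt(P_ii × P_jj).
5. Take the 6,216 entries above the diagonal and transform them with z = atanh(r).
6. Average each edge across participants to obtain the group matrix. Apply tanh if you want to display it on the correlation scale.
7. Correlate the z vectors for every pair of participants, and report the mean as between-subject consistency.

As with any hierarchical fit, some agreement could come from shrinkage toward the group prior. Regress time courses from the cleaned scans without that prior and repeat the calculation. Then split each scan in half and check that a person's first half picks out their second half from everyone else's. Report these checks alongside the consistency figure, since agreement alone does not establish accuracy.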